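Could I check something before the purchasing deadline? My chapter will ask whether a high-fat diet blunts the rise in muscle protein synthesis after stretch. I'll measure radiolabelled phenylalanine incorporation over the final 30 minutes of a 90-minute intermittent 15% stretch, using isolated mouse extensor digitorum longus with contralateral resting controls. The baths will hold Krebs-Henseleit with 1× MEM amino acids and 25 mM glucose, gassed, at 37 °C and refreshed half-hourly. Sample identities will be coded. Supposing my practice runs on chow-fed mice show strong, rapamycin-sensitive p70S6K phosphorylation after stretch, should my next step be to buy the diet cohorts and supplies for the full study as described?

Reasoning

The chapter depends on a measurable rise in synthesis in chow-fed muscle, because otherwise there is nothing for the diet to blunt. Rapamycin-sensitive p70S6K phosphorylation would show that stretch activates mTORC1. It would not show that phenylalanine incorporation rises between 60 and 90 minutes, since signalling and bulk translation can diverge.

Contralateral controls and coded samples deal well with animal variation and bias. Oxygen diffusion at 37 °C is some concern, but mouse extensor digitorum longus is small and the baths are gassed. The 25 mM glucose could narrow metabolic differences between diets, although I doubt 90 minutes would erase a chronic adaptation.

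The amino acid supplement gives me more pause. It looks like simple nutritional support, but it also sets the substrate supply for the process being measured. Standard MEM amino acids contain the essential group plus a few others, without glutamine, glycine, serine or alanine. Isolated muscle releases amino acids, and each bath change removes them, so refreshing the medium could help drain those pools. Leucine and arginine would still support mTORC1 signalling. I can therefore imagine an excellent blot from a muscle whose translation is constrained and barely responds to stretch. The supplement also contributes unlabelled phenylalanine, which affects tracer specific activity, though that can be accounted for in the calculation.

I can't say that this medium will abolish the response, but I consider the risk substantial, and the proposed practice runs cannot detect it. I would hold off on buying the cohorts. My next step would be a small chow-fed pilot measuring actual incorporation with a flooding dose of phenylalanine, comparing stretched and resting pairs in the planned buffer and in a fuller medium such as high-glucose DMEM with glutamine. I would place the full order once one medium gives a reproducible rise large enough for partial blunting to be detectable.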